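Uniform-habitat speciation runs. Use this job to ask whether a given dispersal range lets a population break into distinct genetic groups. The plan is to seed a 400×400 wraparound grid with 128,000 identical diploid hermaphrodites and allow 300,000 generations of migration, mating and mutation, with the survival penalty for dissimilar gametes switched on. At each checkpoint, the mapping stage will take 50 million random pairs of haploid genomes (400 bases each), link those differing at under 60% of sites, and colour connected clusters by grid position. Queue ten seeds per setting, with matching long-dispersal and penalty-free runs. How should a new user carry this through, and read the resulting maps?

Short dispersal lets distant regions drift apart, and the survival penalty removes hybrids where they meet. Unrelated sequences differ at about 75% of sites, so the 60% cutoff separates only deeply diverged groups.

Could sampling pairs split a real group by missing links? With about 256,000 genomes, 50 million pairs gives each roughly 390 comparisons. A mutually similar group holding 5% of the population gets about 20 links per genome, and even one holding 1% gets about four, enough to join nearly all its members. Only tiny groups would fragment, so sampling will not create large separate clusters.

Run all ten seeds and both controls with the same checkpoints and mapping settings. Read one dominant colour as a connected population, even if it varies gradually across the grid. Read two or more large, spatially coherent clusters persisting across checkpoints as a split, remembering that the edges wrap and ignoring stray specks. Report the fraction of seeds that split, when they did, and the cluster sizes. Splitting absent from both controls implicates short dispersal and the penalty together.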